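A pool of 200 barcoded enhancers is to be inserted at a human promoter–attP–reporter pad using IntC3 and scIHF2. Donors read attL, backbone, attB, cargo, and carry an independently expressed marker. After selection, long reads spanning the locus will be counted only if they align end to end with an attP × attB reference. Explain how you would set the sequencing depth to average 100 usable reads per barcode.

Model answer. Depth depends on the fraction of reads accepted, and this filter admits one product from a donor with two reactive sites. A reference that assumes the route rejects other outcomes systematically, however deeply one samples. Here, insertions through attL would be discarded, making a well-populated library appear nearly empty.

Those are probably the majority. For unknown reasons, and on limited evidence, IntC3 prefers attP × attL and retains the backbone.

First, therefore, rebuild the main reference with the donor opened at attL: promoter, attP, backbone, unused attB, cargo, attL, reporter. Include references for attB insertion, backbone-free insertion and the empty pad. Align a pilot run against all four, and measure the fraction, f, of reads that show a barcode in the predominant insertion structure. Then order at least 20,000/f reads, tallying the other structures separately.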